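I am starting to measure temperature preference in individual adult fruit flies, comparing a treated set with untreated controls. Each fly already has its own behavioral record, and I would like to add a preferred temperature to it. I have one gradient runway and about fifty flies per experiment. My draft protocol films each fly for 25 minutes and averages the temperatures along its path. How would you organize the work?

Give each fly three minutes and take one reading. Your 25 minutes is a group-assay convention. A fly on its own settles in about three, and its position then gives much the same answer as it would after 10–20 minutes, so you can skip the filming.

Your draft would need over twenty hours of runway time. Because preference climbs through the light period, long sessions would mix the hour of testing into your measurements.

Equilibrate an 18–30°C gradient for about ten minutes. Introduce a fly, leave it undisturbed for three minutes and record the temperature where it sits. Remove it and recheck the gradient. Alternate treated flies with controls inside a fixed two-hour window in their mid-afternoon.

Capacity is window length divided by trial plus handling time. With one to two minutes of handling, you get 24–30 flies per session, or your whole set in about two afternoons.

The evidence for this timing is limited, so first compare 3, 10 and 20 minutes with about a dozen flies each. Extend the trial only if the drift matters beside your expected effect.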